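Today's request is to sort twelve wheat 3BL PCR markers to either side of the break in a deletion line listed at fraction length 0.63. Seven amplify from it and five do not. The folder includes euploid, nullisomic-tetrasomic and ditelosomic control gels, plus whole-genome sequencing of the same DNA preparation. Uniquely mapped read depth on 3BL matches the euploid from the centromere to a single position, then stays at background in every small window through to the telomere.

A rushed answer could count a failed PCR as a deletion, or a product from 3A or 3D as retention on 3B. I will therefore read the controls before assigning anything.

Is one line enough? It is risky when its structure is known only from banding. A small distal fragment can be reattached without being visible, making its markers look proximal. In that case I would require each positive to appear in lines with more distal breaks too.

Here, though, the very DNA used for PCR has been sequenced. A retained fragment would show as an island of coverage beyond the break, and the depth stays at background all the way out. The line's content has been established far more densely than a few extra deletion stocks could manage. I can use the ordinary single-line reading.

First, I will check that each marker gives the expected band in the euploid, loses it when 3B is missing, and behaves as a long-arm marker in the ditelosomic material. Any assay that fails those checks stays unassigned until it is fixed.

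Second, I will make sure that the five negatives came from working reactions, looking for an internal control product and repeating any doubtful lane. The water blank must also be clean for me to trust the positives.

Third, provided those checks pass, I will assign the seven retained markers proximal to the break and the five missing markers distal to it. These scores give no order within either group.

Finally, I will report the boundary as the assembly coordinate where coverage falls, keeping 0.63 as the stock's descriptive label. If anyone wants flanking markers, I will look up the primer positions in that assembly and take the closest on each side. No additional lines need to be grown.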